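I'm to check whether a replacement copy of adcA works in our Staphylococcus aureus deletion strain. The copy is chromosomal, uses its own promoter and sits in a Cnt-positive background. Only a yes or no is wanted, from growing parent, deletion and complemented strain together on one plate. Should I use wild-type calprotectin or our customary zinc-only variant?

Plasmid loss isn't a concern with an integrated copy. I do notice that one reagent lacks an activity, and whatever it no longer captures can shift what cells depend on. With zinc-only calprotectin, the freed metals probably hinder Cnt-mediated zinc uptake, making AdcA look more important than it is against native protein.

That may well happen on my plate, but it would mislead me only if I were estimating AdcA's contribution against calprotectin. I'm asking whether a gene copy works, and greater demand for AdcA can't make a dead copy rescue growth. Wild-type protein might leave me no defect to rescue.

I'll use the variant as usual, starting around 480 µg/ml, normalise to untreated wells, and look for a lagging deletion and a complemented strain restored toward the parent.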